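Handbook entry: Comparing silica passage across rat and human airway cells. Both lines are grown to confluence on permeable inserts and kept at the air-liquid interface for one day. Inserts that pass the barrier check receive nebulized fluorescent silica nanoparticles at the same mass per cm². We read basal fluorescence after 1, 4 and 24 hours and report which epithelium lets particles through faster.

Each line builds its own surface liquid, sometimes severalfold deeper than another's. Deeper liquid dilutes silica and lengthens its journey, so basal readings alone can make an epithelium look slow.

1. At exposure time, pipette the liquid from about ten unrinsed spares per line. Depth in µm is 10 × volume (µL) / area (cm²). Below about 10 µm, pipetting fails, so use confocal imaging or report an upper bound.
2. Add the measured depth of nebulized liquid, which also dilutes particles. Starting concentration in µg/mL is 10 × dose (ng/cm²) / total depth (µm).
3. Choose a quantifiable dose within both lines' range of constant fractional passage, because crowded particles may agglomerate.
4. Wash undersides and change plates immediately after exposure, because aerosol can bypass cells.
5. Collect surface liquid (two rinses), cells and basal medium separately, early and late. Prolonged apical retention followed by catching up in the deeper culture suggests a liquid effect.
6. Because depth's causal role remains unproven, equalize it, recheck barriers and see whether the lag survives.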